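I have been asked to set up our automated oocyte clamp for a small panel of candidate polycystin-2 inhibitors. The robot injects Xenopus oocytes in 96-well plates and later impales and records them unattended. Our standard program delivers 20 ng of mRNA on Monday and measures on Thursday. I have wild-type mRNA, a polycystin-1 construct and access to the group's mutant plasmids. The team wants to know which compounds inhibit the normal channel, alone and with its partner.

The robot's signal will be the sum of leak, endogenous currents and whatever working channels have reached the oocyte surface. Wild-type polycystin-2 adds nothing detectable at days 3–5, even with 90 ng, but can give measurable current by day 7. Automation won't change that, so on Thursday I would be testing compounds against background.

The gain-of-function mutant F604P is tempting, but it could mislead us. Polycystin-1 with an immunoglobulin kappa signal peptide roughly doubles wild-type current, yet lowers the mutant's inward current. I need to change the calendar.

1. I will inject 90 ng of wild-type mRNA as 50 nL at 1.8 µg/µL, with and without polycystin-1, and put water controls on every plate.
2. I will reserve the robot for day 7 and prepare plenty of spares. ND96 with antibiotic at 16–18 °C is a conventional starting point, though unvalidated for this purpose.
3. My first plates will cover 30, 60, 90 and 120 ng on days 5 and 7. The timing rests on one laboratory's continuously shaken oocytes, so I must check it in our wells. I want healthy cells that clearly exceed same-age controls.
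4. The bath will be buffered 100 mM NaCl with no added calcium, because calcium reduces the current. I will program a −50 mV hold and 400 ms pulses from −100 to +100 mV, spaced by 20 mV and measured at their ends.
5. Old oocytes can leak, so my main identity check will be 1:1 co-injection with dominant-negative D643K. It should suppress the current and leave background unchanged by itself.
6. I will also look for slight outward rectification, larger inward current in KCl, the permeability order K⁺ > Na⁺ > Ca²⁺ > NMDG⁺, and extracellular tag staining in unpermeabilized cells.

Only then will I compare background-subtracted currents before and after each compound, alongside vehicle controls.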